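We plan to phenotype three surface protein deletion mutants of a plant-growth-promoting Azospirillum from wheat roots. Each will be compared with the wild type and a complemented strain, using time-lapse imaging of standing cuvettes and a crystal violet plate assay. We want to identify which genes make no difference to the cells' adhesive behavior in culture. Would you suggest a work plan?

Neither of your readouts asks packed cells to come apart. That matters because two adhesins, added by plasmid to one Photobacterium damselae strain, slow pellet dispersal with no detectable shift in settling or staining. Deleting native Azospirillum genes is a different case, but it is worth testing, and here you would look for faster release from the mutant.

Normalize late-exponential wild-type, mutant and complemented cultures to OD600 0.5 in medium. Give 5 mL of each, in 15 mL tubes, 5 minutes at 3,220 g and 4 °C. Roll the pellets, still whole and submerged, at 33 rpm at room temperature. Collect triplicate supernatant OD600 values at 0, 30, 45, 60, 90 and 120 minutes, then confirm matching totals after complete resuspension.

Pilot the wild type first, since instant dispersal would hide a faster mutant. If its release isn't gradual, experiment with the spin and sampling schedule.

Run three or more independent experiments. If a mutant consistently disperses sooner and complementation reverses this, report that the gene contributes to resistance to dispersal.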